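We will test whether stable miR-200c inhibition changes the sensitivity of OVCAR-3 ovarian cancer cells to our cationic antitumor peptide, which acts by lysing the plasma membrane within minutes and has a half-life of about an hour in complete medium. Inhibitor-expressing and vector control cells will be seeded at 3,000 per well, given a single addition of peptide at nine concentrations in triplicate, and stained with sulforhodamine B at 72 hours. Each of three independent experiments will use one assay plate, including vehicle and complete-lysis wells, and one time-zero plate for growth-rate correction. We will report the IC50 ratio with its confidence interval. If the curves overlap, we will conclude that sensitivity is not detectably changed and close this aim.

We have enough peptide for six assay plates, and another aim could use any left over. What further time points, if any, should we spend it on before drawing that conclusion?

A peptide that lyses cells within minutes and decays with a one-hour half-life delivers essentially one pulse of killing. The concern with reading at 72 hours is that survivors could regrow and conceal a difference. However, vehicle cells grow too. If half the cells survive and resume their normal rate, the well should still hold about half the vehicle signal three days later. That relationship fails when controls become confluent, which is unlikely for slowly dividing OVCAR-3 cells seeded at 3,000 in a standard 96-well plate.

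An early reading could actually be harder to interpret. Sulforhodamine B stains protein whether or not the cell was alive, and acid fixation can retain freshly lysed cells that are still attached. By 72 hours, those remains should contribute little. Intermediate readings would mostly measure the same survivors again, since almost no peptide remains after the first several hours.

Inhibiting miR-200c may also alter proliferation and adhesion. Normalizing each line to its own vehicle wells should largely cancel baseline differences in growth and retention during washing, and the time-zero plate will reveal unequal starting biomass, which matters for a peptide consumed by binding to membranes. The growth-rate correction needs a little care, because its usual form assumes an effect sustained throughout the assay. After a single pulse, it can make equal killing look unequal in lines that grow at different speeds. A true difference in killing could also be offset by an opposite difference in recovery, but close cancellation across nine concentrations seems improbable.

I recommend no further time points, and I am fairly confident that they would not change the conclusion. Run the three planned plates, taking the IC50 ratio from the vehicle-normalized curves. If the curves overlap and the interval is reasonably narrow, close the aim with the proposed wording and give the remaining three plates' worth of peptide to the other aim.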